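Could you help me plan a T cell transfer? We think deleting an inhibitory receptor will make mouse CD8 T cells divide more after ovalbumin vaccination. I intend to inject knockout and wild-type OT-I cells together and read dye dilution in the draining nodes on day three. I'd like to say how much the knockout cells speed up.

A division gap can widen because either population moves. Wild-type mouse B cells facing HVEM-deficient competitors can divide less, creating most of the gap, and can carry an affinity-improving mutation more often. That warrants checking your T cell baseline.

Give half your recipients knockout plus reference cells, and half wild-type littermate plus reference cells. Keep the reference batch, congenic markers, ratio, dose and vaccination identical. Using each population's highly divided fraction, estimate knockout versus littermate and reference versus reference, with intervals across mice. Quote the first as your effect under competition, and report the second alongside it.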